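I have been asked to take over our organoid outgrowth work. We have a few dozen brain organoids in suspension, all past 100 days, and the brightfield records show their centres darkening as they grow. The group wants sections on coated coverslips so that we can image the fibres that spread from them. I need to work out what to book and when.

My instinct is to section now, spare the centres, and hold the slices in medium. But even a few days afloat can leave slices unable to stick to glass. I can live with a dead core, since it tends to drop out and leave a living ring that attaches and sprouts.

So I need a single booking for cutting and plating, about five days before imaging. The organoids stay whole until then.

The night before, I will put 0.1 mg/mL poly-D-lysine on the coverslips. Next morning I will rinse and dry them, apply Matrigel for an hour at 37°C, and rinse with saline. I will embed the smaller organoids in 3% low-melt agarose and cut at 200–250 µm in ice-cold buffered saline. After just 1–3 hours in the incubator, anything with a healthy rim goes onto glass.

I will check attachment when feeding on day two. The safe delay is poorly defined, so before allowing a longer wait I would plate fresh and held slices from one batch and count how many stay down.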